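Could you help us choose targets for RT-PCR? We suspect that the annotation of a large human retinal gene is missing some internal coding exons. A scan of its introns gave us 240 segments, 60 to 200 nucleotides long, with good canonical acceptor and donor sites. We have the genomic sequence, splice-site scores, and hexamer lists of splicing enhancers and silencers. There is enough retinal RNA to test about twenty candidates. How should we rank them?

Rank each candidate by how much its motif coverage differs from that of its own flanking introns. Real exons tend to have more enhancers and fewer silencers than their surroundings, while most pseudo-exons resemble theirs. Counting only inside the candidates would spend your RNA on segments that merely sit in favorable regions. The gain is largest for silencers.

Run these steps separately for each list, preferably using lists merged from several sources.

1. Take the candidate's sense strand and remove 3 nucleotides from each end.
2. Take 100 intronic nucleotides on each side, skipping the 20 before the candidate and the 6 after it, where splice signals bias composition. Flag introns under 126 nucleotides as outside the tested range. All your candidates clear the exon minimum of 46.
3. Scan the three segments separately, marking every position covered by a motif. Overlapping matches mark a position only once.
4. Calculate the covered fraction in the candidate, De, and in the pooled flanks, Di.
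5. Calculate (De − Di) / max(De, Di), assigning zero if both are zero.

Positive enhancer scores and negative silencer scores favor a real exon. Check your code on known exons, which should average roughly +0.25 and −0.4, and on repeat-free pseudo-exons with good splice sites, which should average near zero. Tune cutoffs by cross-validation, starting near +0.14 and −0.22.

For one ranking, try logistic regression on both scores and splice-site strength. That combination is untested, so compare it with exon-only scoring on held-out controls.

Before ordering primers, judge any candidate overlapping an antisense Alu against Alu pseudo-exons, because even unspliced copies have exon-like silencer scores. Then test your top twenty. Expect some failures, since the separation is moderate, and keep the remaining list, since young or rarely included exons often score weakly.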